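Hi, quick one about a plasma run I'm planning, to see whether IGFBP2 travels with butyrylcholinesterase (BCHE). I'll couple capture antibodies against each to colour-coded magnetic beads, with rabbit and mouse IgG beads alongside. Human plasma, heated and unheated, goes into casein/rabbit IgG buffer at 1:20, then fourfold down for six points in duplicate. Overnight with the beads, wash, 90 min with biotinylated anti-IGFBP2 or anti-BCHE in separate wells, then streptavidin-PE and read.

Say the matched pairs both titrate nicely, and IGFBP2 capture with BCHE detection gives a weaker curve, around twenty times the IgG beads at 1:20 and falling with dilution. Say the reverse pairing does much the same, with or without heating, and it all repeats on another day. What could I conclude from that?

The first alternative I'd consider is an antibody recognising the other protein. BCHE is the more abundant of the two and is tetrameric, so slight binding by the IGFBP2 capture antibody could give a weak, titrating curve. But that wouldn't explain BCHE capture with IGFBP2 detection. With distinct capture and detection antibodies, you would need a second cross-reaction between unrelated proteins, giving a similar signal. That is unlikely. It becomes more credible if the same polyclonal serves in both roles, so check your reagent list.

Plasma antibodies against animal IgG can also bridge a capture and detection pair. However, the rabbit IgG in your buffer absorbs much of that activity, and the rabbit and mouse IgG beads should reveal what remains. Those beads also see the same casein, biotinylated antibody and streptavidin-PE, so general stickiness from these or the bead surface is a poor explanation for a twentyfold difference.

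Finally, handling could create an association. Heating can aggregate proteins, but your unheated plasma gives the same result. Protein could also leave one bead type and settle on another in the shared well, but it would be very dilute and would still need something specific to bind there, so I wouldn't expect that to produce these curves.

I'd conclude that you have good evidence that some IGFBP2 and BCHE travel together in plasma, in an association that survives dilution, washing and your heat treatment. The weaker mixed curves fit a minority being associated, although different antibody pairs can't be compared to calculate that fraction. The result doesn't distinguish direct binding from a shared partner or larger particle. If you want to take it further, running each purified protein alone and then both together would check cross-reactivity and test for direct binding.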